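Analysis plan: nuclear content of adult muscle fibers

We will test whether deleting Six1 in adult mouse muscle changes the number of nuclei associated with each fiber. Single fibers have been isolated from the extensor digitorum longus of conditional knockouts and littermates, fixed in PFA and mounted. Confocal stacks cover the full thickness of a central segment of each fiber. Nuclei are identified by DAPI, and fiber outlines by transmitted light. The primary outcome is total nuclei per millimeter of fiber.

The standard approach is to process both genotypes alike and count them with one detection rule. Its weakness appears when the mutation lowers the marker being counted, because a rule that works in controls can then miss dim mutant cells. Deleting a transcription factor would raise that concern if we identified nuclei with an antibody against one of its targets.

Here, nuclei are identified by DAPI, which binds DNA. Their visibility does not depend on expression of a SIX1 target, so we will use the standard approach without developing a separate detection protocol for mutant tissue.

1. We will code the image files so that the analyst does not know the genotype.
2. We will exclude torn or hypercontracted segments and record the exclusions for each mouse.
3. We will choose segmentation settings on a random subset of coded stacks and apply them to every image.
4. We will count nuclei in three dimensions, so that a nucleus spanning several planes is counted once. The analyst will inspect touching nuclei and separate them where needed.
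5. We will measure each segment along its axis and divide its nuclear count by its length in millimeters. We will also record sarcomere length to check that fibers are similarly stretched.
6. We will average the fibers from each mouse and treat the mouse as the experimental unit.
7. We will reveal the genotypes and estimate the difference between them with a 95% confidence interval, accounting for litter and plotting every animal.

The outcome will be described as fiber-associated nuclei, because DAPI also labels any satellite cells that remain attached. Fiber diameter will be reported alongside it. A lower count in the knockouts will be interpreted directly as fewer nuclei per unit length.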